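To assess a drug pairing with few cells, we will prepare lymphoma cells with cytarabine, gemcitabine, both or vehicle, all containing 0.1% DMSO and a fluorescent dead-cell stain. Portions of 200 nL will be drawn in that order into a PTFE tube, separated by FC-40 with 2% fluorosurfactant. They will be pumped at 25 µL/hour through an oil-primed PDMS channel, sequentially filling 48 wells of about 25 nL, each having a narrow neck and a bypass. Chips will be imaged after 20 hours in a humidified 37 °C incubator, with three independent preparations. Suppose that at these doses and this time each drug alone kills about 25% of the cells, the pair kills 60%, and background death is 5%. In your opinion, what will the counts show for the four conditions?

Fluorinated oil wets PTFE and primed PDMS, so each aqueous portion travels on an oil film, while surfactant keeps it from merging with trapped droplets as it takes the bypass. Each portion fills about eight wells. Carryover would need droplets to fuse or drugs to cross the oil, but cytarabine and gemcitabine are polar nucleosides with negligible solubility in FC-40. Trace transfer would be far below an effective dose.

The counts should therefore show about 5% dead with vehicle, 25% with each drug and 60% with both, with some sampling scatter between wells. Independent action predicts roughly 41–44%, so the pair would exceed that expectation at these doses.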